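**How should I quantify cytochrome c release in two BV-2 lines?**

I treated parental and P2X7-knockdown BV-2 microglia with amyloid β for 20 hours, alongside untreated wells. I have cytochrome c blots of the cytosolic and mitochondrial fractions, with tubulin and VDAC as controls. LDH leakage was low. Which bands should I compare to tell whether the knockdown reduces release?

**Best answer:** Compare mitochondrial loss against each line's untreated control. With m as mitochondrial cytochrome c divided by VDAC (provided treatment leaves VDAC unchanged), calculate L = 100 × (1 − m_treated/m_untreated), then subtract the knockdown's L from the parental L.

Amyloid-treated microglia appear to export released cytochrome c in microvesicles, with loading dependent on P2X7, so cytosolic bands can shrink or reverse your difference. Evidence is limited, so check next time, despite your low LDH. Clear the medium at 800 × g, pellet vesicles at 10,000 × g, and blot them for cytochrome c.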